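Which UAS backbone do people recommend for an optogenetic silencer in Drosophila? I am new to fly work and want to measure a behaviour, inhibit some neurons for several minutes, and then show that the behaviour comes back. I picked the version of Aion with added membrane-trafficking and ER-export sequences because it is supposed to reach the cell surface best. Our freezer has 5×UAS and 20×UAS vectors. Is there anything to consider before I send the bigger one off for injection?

Put it in the 5×UAS vector, such as pUAST-attB at attP2, and leave out boosters like Syn21 as a precaution. Better surface delivery means you need less protein. That level can silence larval nociceptive neurons, while 20×UAS can weaken the behaviour before you activate anything, ruining your reference measurement.

When the flies arrive, compare dark-reared, retinal-fed animals against parental and no-retinal controls before trying the light. Even an impaired line may show inhibition. If they differ, rule out light leaks and reduce expression. Go stronger only when they match and silencing falls short.

For larvae, switch on with 30 seconds of 460 nm at 0.08 mW/cm², and off with 595 nm at 7 mW/cm². The channels close with a time constant near 15 minutes, so check persistence in one group and immediate reversal in another. Look for a clear reduction followed by recovery.

This advice comes from a single opsin and circuit, and weak drivers may need more. If you can afford both vectors, compare them at one landing site.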